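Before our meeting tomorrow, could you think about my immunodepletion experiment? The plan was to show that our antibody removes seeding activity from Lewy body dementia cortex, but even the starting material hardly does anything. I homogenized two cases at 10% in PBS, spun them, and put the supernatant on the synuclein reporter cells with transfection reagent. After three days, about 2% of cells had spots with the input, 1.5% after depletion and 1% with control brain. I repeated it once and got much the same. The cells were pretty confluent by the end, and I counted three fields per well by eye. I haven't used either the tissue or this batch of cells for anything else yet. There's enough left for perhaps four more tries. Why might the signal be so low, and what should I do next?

My best bet is that your supernatant contains too little seed for these cells. Lewy body tissue often seeds reporter lines weakly, and the spin may have removed much of the activity. With 2% against a 1% background, you can't yet say whether the antibody works.

I'd tackle the possible causes in this order:

1. The seeds may be in the pellet. Sonicate the homogenate in sealed, chilled tubes and clear it gently, at about 1,000 to 3,000 g for five minutes. If you kept the old pellets, resuspend, sonicate and test them. If needed, concentrate seeds as a sarkosyl-insoluble fraction, washed well and sonicated into PBS.

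2. The cells or delivery may be poor, as this batch is untested. Before using more brain, titrate sonicated recombinant fibrils at roughly 1 to 100 nM, with reagent alone as a control. If those fail, thaw another vial and replace the reagent.

3. These tissue pieces may have little pathology, since cortical burden varies widely. Check the neuropathology reports and blot the insoluble fraction for pS129. If it's faint, request cingulate or amygdala from a heavily affected case.

4. The readout may be hiding a small signal. Seed at about 30% confluence, extend to five to seven days with a split, and count several thousand cells per well automatically or by flow if it's a FRET line.

Once fibrils work, spend one try comparing old-style supernatant, sonicated homogenate and the insoluble fraction at three doses, alongside control brain. If all stay weak despite a strong blot, consider another reporter variant (A53T if yours is wild-type, for example), since a line that responds to recombinant fibrils can still miss brain seeds. Only return to depletion when the input is around five to ten times background and falls with dilution. Then include isotype IgG beads, use a magnet so aggregates aren't simply spun out, and blot the bound and unbound fractions.

For tomorrow, I'd propose that pilot, with a seed amplification assay (RT-QuIC) on serial dilutions as the fallback. It detects Lewy body seeds well and needs very little tissue, so reserve an aliquot now.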